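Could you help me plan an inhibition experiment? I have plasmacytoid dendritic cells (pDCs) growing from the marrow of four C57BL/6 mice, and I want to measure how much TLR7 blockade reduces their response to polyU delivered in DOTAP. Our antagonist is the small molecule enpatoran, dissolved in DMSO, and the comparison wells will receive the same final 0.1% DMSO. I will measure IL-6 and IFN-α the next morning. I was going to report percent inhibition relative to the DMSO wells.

Your DMSO wells are the right reference, and you can proceed as you intended.

The reference needs extra scrutiny when the antagonist is a phosphorothioate oligonucleotide such as IRS661. Its customary 15-mer control can itself stimulate mouse pDCs and inflate apparent inhibition, which is why such experiments call for a validated scramble. You are comparing a small molecule with its solvent. No control oligo enters the culture, so that problem cannot arise and there is nothing to scramble.

I would run the experiment this way.

1. Keep the four cultures separate, and plate equal numbers of viable cells in duplicate or triplicate wells.
2. Prepare a dilution series of the antagonist, holding DMSO at 0.1% in every well. Pretreat all cells for the same length of time.
3. Add polyU in DOTAP at a dose that gives a clear but submaximal response. Include the routine background wells of unstimulated vehicle, DOTAP alone and the highest drug concentration alone.
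4. Collect all supernatants at the same time, and measure both cytokines at dilutions that fall within their standard curves.
5. Check viability in the remaining cells, since cell loss also lowers cytokine output.
6. Average the technical replicates and subtract each culture's unstimulated vehicle value. Calculate percent inhibition as 100 × [1 − (drug response / DMSO response)], separately for IL-6 and IFN-α.
7. Plot inhibition against concentration for each mouse, and summarize the four with a mean and confidence interval. Fit an IC50 only if your series covers enough of the curve to define it.

Provided that polyU gives a response well above background and viability is comparable between treatments, you can read the reduction relative to DMSO as inhibition by the compound.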